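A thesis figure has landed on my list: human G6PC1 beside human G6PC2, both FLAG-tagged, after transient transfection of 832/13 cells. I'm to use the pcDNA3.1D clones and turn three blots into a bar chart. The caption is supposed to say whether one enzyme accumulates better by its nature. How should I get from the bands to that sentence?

Ordinarily I'd hold the vector constant and credit any difference to the proteins, but one vector can handicap two relatives very unequally. Here pcDNA3.1D will make G6PC2 look much the poorer, whereas pJPA5 yields about as much of one as of the other.

So I'll reclone both into pJPA5, leaving FLAG untouched, and transfect the old and new pairs on the same day. I'll quantify diluted lysates against a loading control. The chart will have four bars, and I'll write the caption around how the gap depends on the vector.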